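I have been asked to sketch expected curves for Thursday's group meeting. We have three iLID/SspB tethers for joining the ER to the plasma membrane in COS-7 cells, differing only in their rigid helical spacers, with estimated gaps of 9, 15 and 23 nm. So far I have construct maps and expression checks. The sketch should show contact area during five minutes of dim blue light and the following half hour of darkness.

My instinct says the shortest tether concentrates its partners and holds longest, but that reverses the order. Longer rigid spacers produce larger, more persistent contacts. I will draw the 23 nm curve rising first, falling last and ending highest, with 15 nm between the others, even after peak normalization.

The separations are guesses until we measure them at matched expression and illumination. I will fit each decay with a free plateau P, then report its half-time and the fraction left above baseline, (P − A₀)/(A_peak − A₀), without calling that remainder permanent.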